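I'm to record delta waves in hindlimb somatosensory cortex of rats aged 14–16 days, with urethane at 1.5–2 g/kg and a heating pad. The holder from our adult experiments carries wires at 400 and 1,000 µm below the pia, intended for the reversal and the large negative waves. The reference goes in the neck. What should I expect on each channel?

Anaesthetic dose is the obvious worry, but across this range it doesn't alter the shape of the juvenile profile.

What bothers me is that the settings were tuned on different subjects. Inherited settings assume that whatever made them work is unchanged, so my expectations will be pulled toward the old subjects. Cell biologists meet this when a complex I inhibitor dose that stops respiration in human cancer cells only partly blocks mouse melanoma cells, possibly because the binding site differs.

My inherited dose is a pair of depths. Adult experience says flat at 400 µm and strongly negative at 1,000. In these pups I should get positive waves at 400 and perhaps almost nothing at 1,000. I could easily blame a dead wire, or decide that deep layers hardly take part.

I couldn't have worked that out from brain size. The layers are already about adult thickness, but middle-layer synaptic currents develop later. Juvenile delta therefore reverses gradually around 750–900 µm, in layers IV–V, with its greatest negativity in VI. Shortening the wires would be the wrong move. I'll run a linear probe through the whole cortex in several pups, then reset the holder, starting from 850 µm for the minimum and 1,500–1,600 µm for the negative waves.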